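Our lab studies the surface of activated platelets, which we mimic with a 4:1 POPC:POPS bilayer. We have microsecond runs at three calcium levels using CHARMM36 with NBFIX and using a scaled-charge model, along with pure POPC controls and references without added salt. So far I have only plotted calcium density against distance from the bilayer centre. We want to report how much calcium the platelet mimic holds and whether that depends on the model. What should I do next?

Measure direct calcium–oxygen contacts, and be sure to include the serine carboxylate. Your plots cannot separate coordinated calcium from hydrated calcium at the same height, and that short-range difference is exactly what NBFIX alters.

Build the selection from phosphate and ester carbonyl oxygens on all lipids, plus the POPS carboxylate oxygens. Taking every lipid oxygen also works. Both models let calcium contact serine, and NBFIX can favour the carboxylate, so omitting it would bias the comparison.

Next, read the cutoff from the first trough of each model's calcium–oxygen radial distribution function, roughly 0.325 nm, and check that small adjustments make little difference. Count the distinct ions inside that periodic distance of any selected oxygen in each frame. Average, then divide by the lipid total for both leaflets.

Get free calcium from the water farthest from the bilayer, as 55.5 M times the number of calcium ions per water molecule. Graph bound ions per lipid against this value, with a point for every simulation and experimental binding data where available. Record contact durations too, and make sure ions detach and rebind many times before trusting an average.

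In your POPC controls, expect NBFIX to give far fewer contacts, with the longest roughly ten times shorter, even if the densities agree. Validate those controls through the α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, where θ is the bond angle relative to the membrane normal. Compare the change from your salt-free references with NMR at the same free calcium.

Do not transfer that ranking to the platelet mimic. Evidence for PS is thinner and mixed: affinities can be similar in mixtures, and NBFIX can bind more on curved pure PS. The order parameter test is also unreliable for PS. Let your own counts and durations, at matched free calcium, settle whether the models differ.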